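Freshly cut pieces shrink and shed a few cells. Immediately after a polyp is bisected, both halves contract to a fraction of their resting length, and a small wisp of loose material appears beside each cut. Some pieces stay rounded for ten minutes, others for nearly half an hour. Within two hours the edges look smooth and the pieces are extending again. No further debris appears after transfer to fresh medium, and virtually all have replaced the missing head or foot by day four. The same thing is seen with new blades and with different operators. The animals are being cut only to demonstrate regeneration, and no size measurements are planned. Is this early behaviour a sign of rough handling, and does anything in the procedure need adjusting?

No, this is normal, and nothing needs adjusting. Hydra contract strongly when cut, so the apparent shrinkage is mostly a change of shape, helped by fluid escaping from the gut. The wisp is damaged cells, mucus and perhaps some gut contents, and ten to thirty minutes is an ordinary spread in relaxation time.

Smooth edges within two hours and regeneration by day four show that the handling is fine. Badly injured pieces would keep shedding cells or disintegrate.

For the demonstration, let each polyp extend before cutting, and warn viewers that the halves will ball up. Leave the dish still for a few minutes before later viewings, since new tentacles are much easier to see on relaxed animals.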